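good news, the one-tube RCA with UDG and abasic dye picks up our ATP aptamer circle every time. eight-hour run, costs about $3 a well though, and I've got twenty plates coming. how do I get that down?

Shrink the reaction first, since that keeps the chemistry you know works. Going from 50 to 10 µL, for example, takes $3 to about 60 cents, or twenty 96-well plates from roughly $5,800 to $1,150. Use low-volume black 384-well plates, spin them down and seal well, because evaporation matters over eight hours.

Then price each ingredient and use one pilot plate to tackle the most expensive:

- Polymerase is often the biggest cost. Try half and a quarter as much, running overnight if the blanks stay low, and ask for a bulk quote.
- UDG is often in excess, so try twofold, fivefold and tenfold dilutions.
- If the dye dominates, try halving it. Alternatively, use ordinary dNTPs with 0.5 to 1× SYBR Green II or EvaGreen and drop the dUTP, UDG and abasic dye. These stains cost pennies a well, though the aptamer and primer may raise the blank.
- If you keep the abasic dye, try dUTP at 0.5, 1, 2 and 10% of a fixed dUTP plus dTTP total. Low fractions start slower but can finish brighter, possibly because spaced dyes quench less, which may let you use less enzyme or dye.

Run each condition in triplicate with no ATP, ATP near your detection limit and a high level, alongside the current recipe. Compare at the full run time, since a short pilot favors high dUTP. Choose the cheapest that still separates low ATP cleanly from the blank, and confirm any combined changes together. If you're already at 10 µL, go straight to these tests.

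Buy enough of each lot for all twenty plates, plus about 15% for dispensing losses.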